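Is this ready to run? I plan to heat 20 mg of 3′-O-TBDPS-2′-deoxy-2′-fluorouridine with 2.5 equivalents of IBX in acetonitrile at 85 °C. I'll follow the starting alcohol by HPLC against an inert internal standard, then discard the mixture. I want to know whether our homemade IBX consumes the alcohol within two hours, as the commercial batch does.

Best answer. You're making a reactive intermediate beside an unprotected group, which can cost you product if the two combine. That is the suspected reason why this uridine gives mostly polar material on oxidation and CBr₄/PPh₃ olefination, and why preparative runs need an N3 benzoyl.

But such a loss needs the aldehyde to have formed already, and you are measuring the alcohol. A molecule counts as consumed whether it remains an aldehyde or reacts further, so your answer is the same either way.

Go ahead with the base as it is. Heat behind a shield, sample at the start and at intervals up to two hours, and compare the ratios of alcohol to standard.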